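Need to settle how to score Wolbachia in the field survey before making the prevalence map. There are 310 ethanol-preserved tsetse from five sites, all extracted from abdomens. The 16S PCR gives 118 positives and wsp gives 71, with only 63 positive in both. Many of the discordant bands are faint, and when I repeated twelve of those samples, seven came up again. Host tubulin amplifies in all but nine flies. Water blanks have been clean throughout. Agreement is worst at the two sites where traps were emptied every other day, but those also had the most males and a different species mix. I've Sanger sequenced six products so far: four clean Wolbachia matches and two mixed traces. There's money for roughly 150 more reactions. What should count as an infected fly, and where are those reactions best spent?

Map flies positive for both markers as "Wolbachia DNA detected", excluding the nine tubulin failures. That gives about 21%, with either-marker positives (about 42%) as a sensitivity analysis. Calling them infected needs more, because some tsetse, notably G. morsitans, carry nuclear Wolbachia insertions that include 16S and wsp.

I'd spend 100 reactions on duplex qPCR for a host gene and a Wolbachia target absent from known insertions, covering all 63 discordants, 25 double positives and 12 negatives across species and sites. Use 30 for controls and repeats, and 20 for sequencing.

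Low titre best explains the faint, intermittent bands. Poor host amplification would implicate degradation in the traps, while strong bands with negative qPCR suggest insertions. Compare sites within species and sex, and leave unresolved flies as indeterminate.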